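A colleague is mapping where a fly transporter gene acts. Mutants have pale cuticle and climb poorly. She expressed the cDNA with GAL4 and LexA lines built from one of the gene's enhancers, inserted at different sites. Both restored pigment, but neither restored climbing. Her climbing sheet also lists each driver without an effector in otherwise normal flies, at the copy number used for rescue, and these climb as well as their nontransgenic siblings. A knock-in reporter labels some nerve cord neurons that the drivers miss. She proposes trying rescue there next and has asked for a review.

Her proposal is sound. When a gene's own enhancer rescues one phenotype and leaves another, a reviewer should ask whether the enhancer fragment itself causes the remaining defect. Agreement between GAL4 and LexA cannot answer that, because both carry the same fragment. Such interference shows up as a defect in animals that have normal gene function and carry only the driver.

Her sheet already covers those animals. They were scored for climbing itself, at the rescue copy number, against matched siblings, and they were normal. The failed rescue can therefore be read in the usual way, as a sign that the transporter is not being supplied where, when or how it is needed. The reporter makes missing cells the natural first candidate.

She should go ahead with a driver covering those nerve cord neurons, including the usual driver-only and effector-only controls, and then knock the gene down with the same driver. Restored climbing in mutants and poor climbing after knockdown would support her interpretation. If wider coverage does not help, she should turn to timing, dose, isoform and genetic background.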